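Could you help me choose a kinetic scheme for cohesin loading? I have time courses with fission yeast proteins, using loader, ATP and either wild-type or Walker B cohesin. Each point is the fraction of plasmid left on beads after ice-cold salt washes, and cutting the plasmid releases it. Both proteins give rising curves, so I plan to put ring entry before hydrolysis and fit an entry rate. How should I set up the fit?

Fitting cold-resistant DNA as loaded product is customary, but it also counts a pre-hydrolysis intermediate that encloses DNA between loader and Smc3. Cutting releases both forms, so your entire Walker B curve could be intermediate.

Repeat the time courses before ordering the steps. Hold half of each washed sample in nucleotide-free 500 mM NaCl buffer at 32°C for an hour, leaving half on ice, then rewash. Warming removes the intermediate and largely spares loaded rings. Fit twice the warm-retained DNA over input, minus no-nucleotide background. Cold minus warm only approximates the intermediate, since it includes any loaded complexes lost.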